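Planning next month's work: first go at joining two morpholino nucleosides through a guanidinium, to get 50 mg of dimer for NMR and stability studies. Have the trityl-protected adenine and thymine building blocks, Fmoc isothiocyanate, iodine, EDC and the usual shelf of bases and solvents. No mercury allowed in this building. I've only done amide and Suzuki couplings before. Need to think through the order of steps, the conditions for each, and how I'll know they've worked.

I'd make the thymine Fmoc-thiourea and couple it to the adenine morpholine using EDC, starting with 0.5 mmol of each and rehearsing on 20 mg.

First I need to check my blocks. Adenine should be base-protected, and thymine needs a 5'-amine. If it's the alcohol, I'll allow an extra week for mesylation, azide displacement (DMF, 60 to 80 °C, no chlorinated solvent or acid) and Staudinger reduction.

That amine gets Fmoc isothiocyanate (1.1 equivalents, dichloromethane, 0 °C to room temperature, about an hour). I'll look for loss of ninhydrin staining and a mass gain of 281, then column it. Separately, I'll detritylate the adenine block with 3% trichloroacetic acid in dichloromethane and free-base it, since leftover acid stalls coupling.

For coupling, I'll use thiourea (1.1 equivalents), EDC hydrochloride and DIPEA (2 each) in dry dichloromethane at 0.1 M, monitoring from one hour. The product should weigh both partners minus 34, while thiourea minus 16 means urea from moisture. If it's sluggish, my fallback is fresh iodine (1.2 equivalents) with N-ethylmorpholine in dichloromethane, adding the thiourea last. I'll try 10 to 20 equivalents of this base, since a large excess helps the yield and leaves Fmoc intact. I'll avoid tetramethylpiperidine, which despite its bulk competes with the morpholino NH for the carbodiimide intermediate.

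I'll purify while it's still protected, on silica with a little triethylamine, eluting promptly. Then come piperidine (20% in DMF) for Fmoc, aqueous ammonia for the adenine protection, and acid for trityl last. After reverse-phase HPLC, I'll confirm by HRMS and NMR, counting the counterions towards my 50 mg.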